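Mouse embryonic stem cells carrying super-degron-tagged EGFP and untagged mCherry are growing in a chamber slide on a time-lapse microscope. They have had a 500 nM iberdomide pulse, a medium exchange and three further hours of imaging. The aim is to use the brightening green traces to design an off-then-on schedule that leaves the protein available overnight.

Extrapolating these traces would predict continued recovery where a fall is likely. Brightness reflects synthesis minus degradation, so lasting recovery requires drug-driven degradation to stay low. Following 0.1–1 μM, the early gain reverses by hour six, even with another wash. Depletion speed, however, is nearly saturated at 10 nM, even with ordinary mouse cereblon. Reducing the dose therefore costs little. Pulse with 10 nM, wash, and image through 3, 6 and 24 h, dividing background-corrected green/red by the vehicle ratio. Expect around 70% at hour three, still largely present next day.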